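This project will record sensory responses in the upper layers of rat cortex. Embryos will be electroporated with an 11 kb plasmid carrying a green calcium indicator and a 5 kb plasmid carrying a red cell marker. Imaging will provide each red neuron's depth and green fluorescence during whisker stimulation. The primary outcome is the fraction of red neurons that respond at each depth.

We will verify indicator expression before scoring any neuron as silent. Contrary to dilution arguments, larger plasmids favor later-born, superficial neurons, while smaller ones additionally reach earlier-born, deeper neurons, apparently by penetrating the progenitor zone farther. Deep red cells could therefore lack the indicator.

Because unequal mobility staggers labeling even at equal molarity, we will enlarge the marker to 11 kb and confirm comparable supercoiling on an uncut gel. This expectation comes from limited mouse work, so a rat pilot will compare the two labels' depths within each animal.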